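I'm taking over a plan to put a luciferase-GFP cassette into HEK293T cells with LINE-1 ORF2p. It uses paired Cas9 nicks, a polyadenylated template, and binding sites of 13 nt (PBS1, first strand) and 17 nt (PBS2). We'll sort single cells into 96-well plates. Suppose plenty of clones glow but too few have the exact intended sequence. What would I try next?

The design leaves a short stretch of pairing to steer an enzyme with preferences of its own. If such an enzyme also extends mismatched primers, it can make working products from the wrong start. ORF2p probably does so on the poly(A) tail, spoiling the PBS1 join while sparing expression. A tighter sorting gate would just waste another round of cloning.

I'd first sequence the ends separately. At 13 nt, PBS1 can be only half clean while PBS2 tops 95%. If the commonest faults contain the RNA between PBS1 and the tail, often with an A/T run, I'd extend both sites to about 30 nt. Sparse evidence suggests roughly 80% clean reads at similar efficiency, but fewer insertions at 50 nt. I'd count deletions apart, since their cause may differ, and change guides if they persisted. After any redesign, I'd read both junctions again.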